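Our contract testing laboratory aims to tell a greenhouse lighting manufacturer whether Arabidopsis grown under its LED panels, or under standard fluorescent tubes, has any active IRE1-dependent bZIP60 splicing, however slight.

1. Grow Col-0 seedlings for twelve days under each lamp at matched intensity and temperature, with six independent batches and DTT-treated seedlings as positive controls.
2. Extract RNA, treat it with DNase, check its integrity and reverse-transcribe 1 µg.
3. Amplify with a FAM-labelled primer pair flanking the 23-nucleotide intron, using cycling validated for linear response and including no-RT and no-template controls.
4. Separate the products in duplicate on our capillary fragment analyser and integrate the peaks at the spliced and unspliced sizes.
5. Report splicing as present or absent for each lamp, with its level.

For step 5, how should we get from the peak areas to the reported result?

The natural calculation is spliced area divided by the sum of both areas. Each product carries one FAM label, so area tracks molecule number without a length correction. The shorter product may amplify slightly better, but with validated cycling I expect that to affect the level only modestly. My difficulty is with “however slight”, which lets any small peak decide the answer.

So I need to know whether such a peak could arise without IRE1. IRE1 recognises paired stem loops at this intron, and the same sequence can fold in single-stranded DNA during PCR. A polymerase that occasionally skipped folded template could make a shorter product from entirely unspliced molecules. I can't predict its exact size or abundance, but it might land on the spliced peak, and it would recur in all six batches. The no-template and DNase-treated no-RT controls would stay clean because they contain essentially nothing to amplify.

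The blank must therefore contain the unspliced sequence and no spliced molecules. I would amplify replicates of genomic DNA alongside the samples, matching their unspliced input, cycling and analyser run. I would also include cDNA from an ire1a ire1b double mutant, which covers anything introduced by reverse transcription.

For step 5, calculate the spliced fraction in samples and blanks, provided both peaks remain linear, and subtract the background. Report splicing, with its corrected level and interval across batches, only where it clearly exceeds the scatter of the blanks. Otherwise report “not detected above background”, which does not establish absence.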